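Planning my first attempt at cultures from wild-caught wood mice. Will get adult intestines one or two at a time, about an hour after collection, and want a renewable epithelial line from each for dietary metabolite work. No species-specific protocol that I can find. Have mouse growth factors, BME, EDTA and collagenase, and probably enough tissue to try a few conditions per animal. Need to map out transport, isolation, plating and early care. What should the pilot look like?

I'd start with standard mouse crypt isolation and a Wnt-rich medium, since unfamiliar species often need more Wnt than laboratory mice. Mouse factors should cross-react, but add Wnt3a conditioned medium or Wnt surrogate to your supplies. Rehearse on a lab mouse, and agree containment beforehand, as wild rodents can carry hantaviruses and Leptospira.

If possible, have the gut opened and rinsed at collection, then transported on ice in Advanced DMEM/F12 with HEPES and 100 µg/ml Primocin. Use the same region each time, say 10 cm of proximal small intestine. Scrape off the villi, cut into 3 mm pieces and wash until clear. Rock in 2 to 5 mM EDTA in PBS for 30 minutes on ice, shake out successive fractions, strain at 70 µm and spin the crypt-rich ones at 200 g for three minutes. If release is poor, digest the remainder in 1 mg/ml collagenase for 15 to 30 minutes at 37°C.

Plate about 200 crypts per 25 µl dome of at least 70% BME. Your base is Advanced DMEM/F12 with HEPES, GlutaMAX, B27, 1 mM N-acetylcysteine, 50 ng/ml EGF, 100 ng/ml Noggin and 500 ng/ml R-spondin. Compare three conditions in triplicate: base plus 50% Wnt3a medium, that plus 0.5 µM A83-01, and base plus 3 µM CHIR99021 and A83-01. Include 10 µM Y-27632 for the first three days and Primocin for two passages, adding amphotericin B if fungi appear.

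Feed every two days, with a separate plate for each animal. Expect cysts within three days, and split about 1:3 after a week. If crypts never seal, suspect transport or isolation. If they seal and stall, increase Wnt or try 50% L-WRN conditioned medium.

Choose the condition that survives five passages and a thaw, freezing early stocks and testing for mycoplasma. Keep tissue for species barcoding, since young Apodemus are easily confused. Before metabolite assays, withdraw Wnt and CHIR for several days, because undifferentiated cysts metabolise differently from enterocytes.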